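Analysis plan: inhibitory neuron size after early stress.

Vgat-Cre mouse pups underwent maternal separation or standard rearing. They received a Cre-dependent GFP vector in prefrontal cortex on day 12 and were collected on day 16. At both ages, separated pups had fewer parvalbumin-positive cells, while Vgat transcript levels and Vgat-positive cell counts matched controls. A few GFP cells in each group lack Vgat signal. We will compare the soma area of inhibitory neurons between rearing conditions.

The usual rule is to exclude labeled cells that lack the driver's marker, and its flaw appears when a treatment suppresses the gene driving Cre. Recently silenced neurons can still hold enough Cre to activate a vector, so excluding them discards affected cells. That circumstance would call for Cre staining in treated animals at the injection age.

Here Cre is driven by Vgat, whose expression was unchanged at injection and collection. Parvalbumin fell, but it controls neither Cre production nor inclusion in this analysis. We will therefore apply the usual rule.

1. An observer blind to rearing condition will outline GFP-positive, Vgat-positive somata, whatever their parvalbumin status.
2. GFP cells lacking Vgat will be excluded as unconfirmed inhibitory neurons. We will report their number divided by all GFP cells for each pup.
3. Injected Cre-negative littermates will provide the routine leak control.
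4. We will average soma area within each pup and compare conditions with litter as a random effect, reporting the difference and its confidence interval.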